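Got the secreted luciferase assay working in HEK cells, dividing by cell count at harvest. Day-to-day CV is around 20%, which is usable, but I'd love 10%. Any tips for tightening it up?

My first bet is the cell count. Harvesting and counting can easily add 10 to 15% error, and an endpoint count is an imperfect match for luciferase that accumulated while the cells were growing. Check your existing data by comparing the CV with and without dividing. If normalising doesn't help, change the denominator first.

I'd work through these in order:

1. Normalise in the well. CellTiter-Glo or a DNA stain avoids harvesting losses. For transient transfections, use a cotransfected constitutive reporter such as SEAP or firefly instead, since counts miss transfection efficiency. A stable pool is better still for long projects.
2. Put the same reference condition on every plate and report results relative to it, using three or four wells each. This often gives the biggest day-to-day gain.
3. Fix the collection window. Change to fresh, warm medium and sample after a set interval, say 4 to 6 hours. Pipette gently or use poly-D-lysine, because HEK cells lift easily.
4. Standardise the cells. Seed equal numbers from flasks at 70 to 80% confluence, remix the suspension often, and keep to one serum lot and a narrow passage range. Fill edge wells with PBS and rest plates for 15 to 20 minutes before incubating so the cells settle evenly.
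5. Tighten the read. Bring everything to room temperature, pipette at least 10 to 20 µL, stay in the linear range and keep the delay after adding substrate constant. If you use coelenterazine, dilute it fresh and let it stand in the dark for about 30 minutes. Flash signals need an injector or a stabilised reagent.

It's also worth freezing single-use aliquots of one conditioned medium and reading one every run. If that varies between days, the problem is detection. If it holds steady, look to the cells. Around 10% is realistic for values relative to a reference, though harder for absolute output.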